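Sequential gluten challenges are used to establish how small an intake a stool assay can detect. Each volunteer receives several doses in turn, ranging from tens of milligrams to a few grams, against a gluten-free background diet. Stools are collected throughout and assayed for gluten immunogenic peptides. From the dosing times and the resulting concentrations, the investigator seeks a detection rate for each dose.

Crediting every positive to the latest dose overstates detection of a small dose that follows a large one. After grams of gluten, stools may test negative for days and then turn positive again, at concentrations typical of a small intake.

Time each positive from all earlier doses, allowing 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Where both windows apply, record "indeterminate, possible carryover", regardless of intervening negatives. Preferably, give the smallest dose first. These windows rest on little evidence, so check them in volunteers given a single dose.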